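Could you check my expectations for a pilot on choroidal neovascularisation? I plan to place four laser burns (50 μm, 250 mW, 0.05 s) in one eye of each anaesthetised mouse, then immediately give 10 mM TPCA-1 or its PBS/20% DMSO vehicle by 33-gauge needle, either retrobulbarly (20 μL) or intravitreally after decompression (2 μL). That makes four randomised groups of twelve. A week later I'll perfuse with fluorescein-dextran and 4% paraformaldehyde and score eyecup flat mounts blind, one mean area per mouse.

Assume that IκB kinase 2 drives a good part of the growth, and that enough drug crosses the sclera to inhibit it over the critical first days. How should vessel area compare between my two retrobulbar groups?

A choroidal endothelial cell beside a burn experiences heat injury and rupture of Bruch's membrane, followed over minutes to hours by inflammatory signals that activate IKK2. TPCA-1, placed behind the globe minutes after lasering, meets the choroid directly after crossing the sclera. The earliest signalling may escape inhibition, but macrophage recruitment and sprouting unfold over days, so that head start should matter little.

Meanwhile, the drug molecule sits in a mostly aqueous vehicle at about 2.8 mg/mL, where it may partly precipitate in the syringe or as the DMSO disperses. This could make dosing uneven, so the preparation deserves inspection before loading. However, adequate delivery is assumed, and any retrobulbar deposit lies outside the surface being scored. The DMSO may irritate orbital tissue, but it is diluted before reaching the endothelial cell and is the same in both groups. It would have to nearly abolish vessel growth to conceal the drug's effect, which is unlikely across intact sclera.

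Over the next few days, the treated cell encounters fewer macrophages and less VEGF, so it divides and migrates less. As the drug clears, it could resume growth. Erasing the difference would require treated lesions to outgrow controls over the remaining few days, just as the wound stimulus is fading, so partial recovery is more plausible than complete catch-up. On day seven, fluorescein-dextran fills vessels with open lumens and fixation preserves them. Unperfused sprouts are missed in both groups, but the measured network records the week's accumulated growth, whether or not IKK2 is still inhibited.

Mean vessel area per mouse should therefore be smaller with retrobulbar TPCA-1 than with retrobulbar vehicle. Lesions should be reduced but still present, because growth independent of IKK2 continues, and the pilot will provide an estimate of how large that reduction is.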